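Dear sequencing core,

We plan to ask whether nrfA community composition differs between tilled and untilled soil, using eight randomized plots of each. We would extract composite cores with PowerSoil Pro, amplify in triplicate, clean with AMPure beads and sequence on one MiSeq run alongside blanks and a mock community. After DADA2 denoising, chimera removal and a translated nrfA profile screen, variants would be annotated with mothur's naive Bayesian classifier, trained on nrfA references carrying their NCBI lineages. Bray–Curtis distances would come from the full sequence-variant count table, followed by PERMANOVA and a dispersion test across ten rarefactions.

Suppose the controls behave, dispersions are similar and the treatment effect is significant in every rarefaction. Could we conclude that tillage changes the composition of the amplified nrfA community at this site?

The step that first catches my attention is the classifier. Because nrfA can move between lineages and reference coverage is patchy, NCBI lineages may give confident but incorrect host names, even when a mock community classifies well. I therefore trace where those names go. The distances come from the full sequence-variant table, with no grouping or filtering by taxonomy, so a wrong label cannot change the PERMANOVA. It would matter only for a claim about which organisms responded.

Next I ask whether the table could contain a false difference. Degenerate nrfA primers can amplify unrelated sequences, but the translated profile screen should remove most of them, while denoising and chimera removal address other artifacts. Primers will also favor some variants and miss others. However, the same bias applies to both treatments, and the conclusion is explicitly limited to the amplified community. Tillage could alter inhibitor content or extraction efficiency, but this kit removes inhibitors well, and nothing described suggests a difference large enough to create the result. Some DNA may come from dead cells, which would matter more if the claim concerned activity.

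I then consider the inference itself. Composite cores leave the plot as the experimental unit, and randomization supports attributing a difference to tillage. A single sequencing run removes differences between runs, and clean blanks argue against contamination. Similar dispersions in a balanced design make unequal spread an unlikely explanation. The ten rarefactions are not independent confirmations, but they show that the result does not depend on unequal depth or one lucky subsample.

I am fairly confident that the remaining risk of an artifact is low, so I would go ahead as planned. Given those results, you could conclude that tillage changes the composition of the amplified nrfA community at this site. That wording is appropriately limited, since it concerns relative sequence composition and claims nothing about host identity, absolute abundance or ammonium production.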